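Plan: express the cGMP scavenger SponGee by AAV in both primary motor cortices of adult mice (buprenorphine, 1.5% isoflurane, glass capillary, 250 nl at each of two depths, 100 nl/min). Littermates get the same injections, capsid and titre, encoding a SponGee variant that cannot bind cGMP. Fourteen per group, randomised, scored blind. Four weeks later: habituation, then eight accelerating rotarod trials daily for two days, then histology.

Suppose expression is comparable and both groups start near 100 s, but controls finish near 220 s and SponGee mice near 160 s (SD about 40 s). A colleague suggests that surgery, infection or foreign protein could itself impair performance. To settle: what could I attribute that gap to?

SponGee binds cGMP and keeps it from its effectors, and the variant lacks that ability. Could surgery, infection or foreign protein produce the gap instead? They would have to harm one group more, but both receive the same injections, capsid and titre, and express nearly identical proteins at comparable levels. Any such cost is already included in the controls' 220 s. Equal starting times also argue against a baseline motor deficit.

The 60 s gap is 1.5 standard deviations, with a 95% confidence interval of roughly 30 to 90 s. I can attribute it to cGMP scavenging in the transduced motor cortex cells, which roughly halved the improvement with training.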